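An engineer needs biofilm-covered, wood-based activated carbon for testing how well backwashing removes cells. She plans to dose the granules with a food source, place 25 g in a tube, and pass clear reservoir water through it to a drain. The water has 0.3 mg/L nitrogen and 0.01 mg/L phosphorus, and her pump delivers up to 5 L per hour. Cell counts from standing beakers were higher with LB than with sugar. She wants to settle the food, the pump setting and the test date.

Growth stops when a required ingredient is spent. A beaker contains a fixed stock of minerals, so its counts reward LB for supplying more. They do not show which food works best when minerals keep arriving.

At concentration c, flow Q and time t, a dry mass m receives cQt/m per gram. Setting this equal to demand D gives the required flow:

Q = Dm ÷ (ct).

For 10 mg substrate carbon per gram, a molar C:N:P ratio of 100:10:1 puts D near 1.2 mg nitrogen and 0.26 mg phosphorus, probably an overestimate. Over 192 hours, nitrogen requires 0.52 L per hour and phosphorus requires 3.4. A setting of 4 L per hour satisfies both.

Sugar retained on the granules can then feed several times more biofilm than LB. She should adsorb 24 mg sucrose per gram, rinse briefly, run once-through and test around day eight, before biomass recedes. Neither the ranking nor the date is assured for this carbon and water, so she should check both with small flowing sucrose, LB and unloaded tubes.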